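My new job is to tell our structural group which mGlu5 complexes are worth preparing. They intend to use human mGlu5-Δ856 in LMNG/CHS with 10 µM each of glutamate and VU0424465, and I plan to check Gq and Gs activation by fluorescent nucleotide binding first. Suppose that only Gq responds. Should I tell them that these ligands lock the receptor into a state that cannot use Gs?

I shouldn't, because that state is inferred from a zero in detergent. This receptor can use Gs in LMNG/CHS when VU0424465 is the only ligand. With glutamate as well, Gs goes silent and Gq gets stronger. But put the receptor in bicelles and those same two ligands drive Gs activation. My advice has to include a measurement in lipid.

Could I get by with good controls? Gq would show that the receptor is alive, and VU0424465 alone would show that the Gs is good. Both would pass, and both would be sitting in the same detergent, so neither addresses the problem.

First, I'll reserve half of the purification for 12% bicelles, made with DMPC and CHAPSO at 2.8:1. The other half stays as it is.

Next, I'll lay out matching reactions for the two halves. Gs and Gq each need a solvent control, glutamate only, VU0424465 only and the two together. I also need bicelles with no receptor, to see the background.

For the readout, I'll use receptor at 20 nM, with heterotrimer and BODIPY-FL GTPγS at 100 nM each, and collect 10 minutes of fluorescence at 15 °C. Each ligand response will be measured from its own solvent baseline.

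Finally, I'll divide Gs by Gq for the pair in bicelles and do the same for VU0424465 alone. If the pair's value is clearly smaller, I have evidence that it leans toward Gq even though Gs responds. It's tempting to tell the group that lipid stabilizes the receptor, but that is only one possible explanation, and I don't need it for this decision.

My memo will tie the negative result to LMNG/CHS and give the bicelle result beside it. I'll keep the Gs complex on their list and recommend that work on it with this pair begin in lipid.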